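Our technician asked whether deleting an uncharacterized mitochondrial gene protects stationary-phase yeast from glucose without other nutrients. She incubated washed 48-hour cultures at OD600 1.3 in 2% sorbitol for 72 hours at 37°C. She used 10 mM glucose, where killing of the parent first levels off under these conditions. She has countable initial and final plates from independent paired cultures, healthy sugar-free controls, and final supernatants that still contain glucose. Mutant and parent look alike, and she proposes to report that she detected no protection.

Her approach is sound. A negative result in this assay becomes misleading when glucose is far above the amount needed for full killing. The customary 2%, or 110 mM, can hide substantial rescue that would be visible at the beginning of the plateau. She was already working at that beginning, as established for her own strain and conditions. The 2% in her recipe is sorbitol, which provides osmotic support. She needs no further glucose series to support her statement and can finish the ordinary analysis.

1. Convert each colony count to CFU per mL, using the dilution and plated volume. Average technical plates within each culture, so that independent cultures are the replicates.
2. Divide final CFU by initial CFU to obtain survival, S, for every culture.
3. Do the same for the sugar-free controls, and present them to show that the loss of viability depends on glucose in both strains.
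4. For each pair, calculate protection as log10(S_mutant / S_parent). Zero means equal survival, and one means that the mutant survived ten times better.
5. Average these values and give a 95% confidence interval as mean ± t × SD / √n, where n is the number of pairs and t has n − 1 degrees of freedom.
6. Read the interval. A narrow one around zero excludes a large benefit. A wide one leaves room for protection and calls for more independent cultures if that uncertainty matters.
7. Record the strain background, culture age, density, temperature, duration and dose, and mention that glucose was not exhausted.

If the interval includes zero, she can write that the deletion gave no detectable protection at 10 mM glucose, quoting the upper limit to show how much benefit remains plausible. That conclusion applies to stationary-phase cells of this background, and she can report it as proposed.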